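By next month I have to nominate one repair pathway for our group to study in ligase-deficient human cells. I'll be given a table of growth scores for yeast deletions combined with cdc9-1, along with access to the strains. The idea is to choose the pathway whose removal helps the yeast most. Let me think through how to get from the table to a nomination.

Simply taking the top score could commit us to months of cell culture on the basis of yeast that have their ligase back. RAD14 deletion is the known example: it seems to rescue cdc9-1, but ligase persists at restrictive temperature, including in independent rebuilds. RAD2 deletion, which disables the same pathway, doesn't rescue. I can't assume other hits share the problem, so I'll test my shortlist.

Fresh tetrads come first, with three to five days at 25°C or 30°C, to weed out false calls. Then I'll take the isolates I scored, plus wild type and cdc9-1, to mid-log at 25°C. Each gets three hours at 35°C and, in another flask, at its rescue temperature, followed by a ligase immunoblot with a loading control.

Hits with more ligase than cdc9-1 get recorded as rescue associated with restored protein, and I needn't know the cause to set them aside. The rest could still carry bypass suppressors, so they need a second dedicated pathway deletion and an add-back. I'll nominate a pathway only if ligase stays depleted, both deletions rescue and add-back reverses the rescue.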